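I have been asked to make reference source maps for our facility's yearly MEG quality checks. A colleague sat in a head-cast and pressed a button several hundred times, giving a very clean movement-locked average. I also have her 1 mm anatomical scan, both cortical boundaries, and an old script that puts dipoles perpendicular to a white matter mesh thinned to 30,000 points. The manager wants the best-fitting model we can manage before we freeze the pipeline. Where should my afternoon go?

I could recover normals from the dense mesh, or average them locally, but either turns the dipoles only around 10°. MEG needs something like 15° to notice, so I would expect nothing back. Aiming each dipole at its pial partner turns it around 25°, and that usually does improve fit. I'll keep the same vertices on both surfaces, take pial minus white position, scale to unit length, and rebuild the lead fields. This rests on little data, so before freezing anything I'll see whether free energy beats the old script's by more than 3.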